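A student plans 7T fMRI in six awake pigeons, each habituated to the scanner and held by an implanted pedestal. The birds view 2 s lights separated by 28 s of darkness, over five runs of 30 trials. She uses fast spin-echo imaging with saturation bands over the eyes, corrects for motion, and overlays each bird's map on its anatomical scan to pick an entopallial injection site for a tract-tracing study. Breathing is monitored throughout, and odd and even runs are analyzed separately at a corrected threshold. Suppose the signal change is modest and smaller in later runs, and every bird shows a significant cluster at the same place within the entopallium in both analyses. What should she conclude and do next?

A modest signal change is what this acquisition should produce. Spin-echo imaging gives up much of the contrast from large draining veins in exchange for better localization, and a 2 s light evokes only a brief vascular response. Longer stimuli would probably enlarge the signal without moving its center, and the injection depends on location.

The decline in later runs could suggest incomplete recovery between trials, but 28 s of darkness should be ample for so short a stimulus. Over 75 minutes of scanning, habituation or waning alertness is more likely, although these data cannot distinguish the two. Either would mainly reduce amplitude, and because odd and even runs both span the session, their agreement shows that enough signal survived. Additional runs would probably contribute progressively weaker responses.

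Movement or altered breathing at light onset is a more serious possibility, since it could recur in both halves of the data. However, the birds are habituated and head-fixed, motion is corrected, and breathing is monitored. Such artifacts also tend to appear at tissue edges or across broad regions, and would be very unlikely to select the same spot within a visual nucleus in six animals. The saturation bands suppress signal from moving eyes, while fast spin-echo largely avoids the distortion near air-filled skull bone that could displace a cluster on the anatomical overlay.

She can conclude with good confidence that this part of the entopallium responds reproducibly to the light, without claiming that the rest is unresponsive. She should take the center of each bird's cluster from its own anatomical overlay and proceed with the tracer injections as planned.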